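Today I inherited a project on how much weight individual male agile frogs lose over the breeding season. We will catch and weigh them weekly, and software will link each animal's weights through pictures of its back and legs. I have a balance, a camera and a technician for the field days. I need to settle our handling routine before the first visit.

Every weight change depends on a correct match. A dried, sitting frog hides its leg markings, and its skin casts misleading shadows even in shade. After weighing and rinsing, my technician will therefore hold each male briefly under shallow, clean water in a plain tub, gently drawing the ankles back without twisting or fully straightening the legs. I will photograph from directly above, shaded and without flash. Immersion cuts gloss and shadows, and holding keeps the pattern consistently visible. Outdoor performance is uncertain, so I will check it on verified recaptures.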